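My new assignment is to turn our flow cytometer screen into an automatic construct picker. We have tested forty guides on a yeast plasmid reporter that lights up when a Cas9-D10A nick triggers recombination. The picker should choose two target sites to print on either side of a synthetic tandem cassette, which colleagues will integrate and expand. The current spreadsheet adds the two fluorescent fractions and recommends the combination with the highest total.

Adding the scores is the step I have to replace. The reporter is a useful guide to single-nick expansion, but a sum will always nominate two strong sites, and those can underperform together or leave the cassette unexpanded. It also discards dim guides that could multiply a bright guide's effect.

My picker will put one bright guide's target on one flank and return alternatives for the other: a middling target and a dim one. Each design will express both of its guides.

The cytometer cannot tell me how a site behaves at its chromosomal position. After integration, I will require qPCR on each guide alone, the pair and a no-guide control, with three cultures induced for about three days. I will relabel the guides by copies gained per generation, looking first for a partner at a third to half of the strong rate. The pair's own measured gain will determine the final recommendation.

I will leave that ratio adjustable, since it comes from sparse evidence and no optimum has been established.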